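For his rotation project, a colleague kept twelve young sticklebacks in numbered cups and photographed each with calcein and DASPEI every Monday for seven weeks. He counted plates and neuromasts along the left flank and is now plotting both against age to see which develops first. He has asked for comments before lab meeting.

The same twelve fish went through DASPEI seven times. Restaining reportedly makes neuromast labelling unreliable, so missed organs could masquerade as late development, however good the first pictures were. Weekly calcein is fine, and his plate records remain useful.

He should follow plates in a calcein-only cohort and chart neuromasts in separate fish, each given calcein, then DASPEI a day or two later, imaged once and retired.

Evidence is thin and differs between laboratories, so he should check by comparing restained fish with stage-matched, first-stained siblings across all seven weeks.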